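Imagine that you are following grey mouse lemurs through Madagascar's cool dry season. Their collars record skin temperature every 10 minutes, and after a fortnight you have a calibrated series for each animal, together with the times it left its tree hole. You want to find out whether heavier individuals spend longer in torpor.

You need a warm baseline, so where will you find it? Many of you will say the most frequent reading. But in an animal that stays cold for days, that may be a torpid reading. Others will say just before it goes out. Yet activity doesn't guarantee that a skin sensor reads warm. Start too low, and real torpor disappears from your count.

So rank the animal's whole fortnight of valid readings, find the 80th percentile, and come down 3°C. Two or more consecutive values below that line make a bout, and you sum the bouts daily.

Now, please look at the plot. Does your percentile land among clearly warm values? Unless more than about a fifth of the record is warm, it won't, and your totals are only lower bounds.

This recipe comes from bats, and its numbers are not physiologically validated. For lemurs, try a higher percentile and other margins, and ask whether daily minima tell the same story. For a firmer threshold, measure metabolism or core temperature alongside the skin.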